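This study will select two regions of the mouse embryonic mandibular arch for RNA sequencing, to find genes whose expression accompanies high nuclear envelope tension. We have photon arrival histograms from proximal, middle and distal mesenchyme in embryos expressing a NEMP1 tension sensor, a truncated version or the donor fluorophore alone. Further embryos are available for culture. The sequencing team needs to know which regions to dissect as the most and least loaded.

Regions will be ranked by the full-length sensor's lifetime, once it is shown to report force. We will not assume that the truncated construct defines zero load. Such controls usually show more FRET and shorter lifetimes, but the order can reverse for NEMP1 and nesprin-2G in mouse embryos. This exception is unexplained and rests on one laboratory's work. Unchecked subtraction could label loaded tissue as compressed, while uneven autofluorescence could send the wrong tissue for sequencing.

1. We will fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, by Poisson maximum likelihood. An unsupported second exponential will be dropped.
2. We will scan the window's end point and cut the tail by one automatic goodness-of-fit rule, because late background inflates lifetimes.
3. Each envelope's photons will be pooled across frames. With τauto and the instrument response fixed at the field's values, we will fit A, B and τsignal. Only τsignal goes forward, since the fast component is probably autofluorescence.
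4. We will compare the three constructs' means. Donor-only should be longest, although it defines only zero FRET.
5. We will check that the truncated protein localises like the sensor and reads consistently along the arch. A gradient shared by both will be treated as a probable artefact.
6. We will test whether Rho-kinase inhibition shortens the sensor's lifetime relative to vehicle, and whether stretch changes its mean or variance.
7. The control will count as a baseline only if it passes step 5, reads below the sensor and is approached by the sensor on relaxation. A reversed order alone will not disqualify the sensor.
8. We will compare regional sensor means with embryos as replicates.

If force dependence holds and the regions differ reliably, those with the longest and shortest lifetimes will be dissected. Samples will be labelled as having higher or lower relative tension, without piconewton values.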